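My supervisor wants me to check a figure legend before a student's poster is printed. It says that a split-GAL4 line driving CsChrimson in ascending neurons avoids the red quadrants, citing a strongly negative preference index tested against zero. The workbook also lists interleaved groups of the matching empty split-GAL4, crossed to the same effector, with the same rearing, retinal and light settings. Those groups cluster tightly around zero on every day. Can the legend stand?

A test against zero misleads when the flies have a light preference of their own. Empty split-GAL4 controls sometimes favour red light, which raises the baseline and can make an aversive line look indifferent. A conventional empty GAL4 control would not have ruled that out.

The workbook has the right genotype, however, run alongside the experimental flies under the same conditions, and it sits tightly at zero throughout. With these stocks and this illumination, there is no offset to worry about. Subtracting the control mean would leave the estimate essentially where it is, so the student's reading holds and no new crosses are needed.

That leaves my routine checks. I will confirm that the index is (lit − dark) / total, so that negative means avoidance, and that n counts independent groups. I will also make sure that the mean and confidence interval were copied correctly and that the control points are visible in the panel. Then I will tell my supervisor that the legend can stand.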